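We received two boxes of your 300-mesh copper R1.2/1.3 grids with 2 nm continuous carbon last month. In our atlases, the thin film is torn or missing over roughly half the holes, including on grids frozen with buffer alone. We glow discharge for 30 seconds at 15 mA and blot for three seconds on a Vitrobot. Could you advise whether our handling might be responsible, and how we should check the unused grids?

Handling could contribute, but your settings are not unusual, and damage over half the holes could also mean a faulty batch or shipping damage. The likeliest handling cause is glow discharge, since 30 seconds at 15 mA can weaken 2 nm carbon in some units. A three-second blot is reasonable.

To find the damaging step, please check two or three grids from each box:

- Image them dry and untreated in the TEM. Intact 2 nm film can be nearly invisible in an atlas, so confirm at higher magnification by looking for carbon grain or Thon rings.
- Glow discharge the intact grids as usual and revisit the same squares. If tears appear, try 10 seconds at 10 to 15 mA on fresh grids.
- If the film survives, freeze grids with buffer. Damage at this stage calls for a lower blot force and a check of pad alignment. Hold grids only by the rim, keep the pipette tip off the film and avoid flexing them during clipping.

If untreated grids already show widespread damage, please set both boxes aside and send us the lot numbers, order number and a few images so that we can look into replacement. If they arrive intact but gentler handling does not help, 3 to 5 nm carbon is sturdier, at the cost of slightly more background.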